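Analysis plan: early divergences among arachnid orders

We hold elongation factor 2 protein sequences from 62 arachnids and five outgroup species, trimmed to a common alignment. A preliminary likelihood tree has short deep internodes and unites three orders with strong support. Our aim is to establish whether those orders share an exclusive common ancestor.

Conventional validation deletes the fastest taxa once, but slow sequences grouped by ancestral residues can survive that deletion while their moderately fast relatives still cluster elsewhere. We will therefore rank divergence without our tree, using unique substitutions at otherwise conserved columns and the parsimony attachments of 100 individually added random sequences. Branches receiving at least 5%, a heuristic cutoff, will be removed over roughly four successive rounds, with ranks compared as taxa dwindle. Should the three orders remain the least diverged, we will declare their grouping indistinguishable from artifact, regardless of support.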